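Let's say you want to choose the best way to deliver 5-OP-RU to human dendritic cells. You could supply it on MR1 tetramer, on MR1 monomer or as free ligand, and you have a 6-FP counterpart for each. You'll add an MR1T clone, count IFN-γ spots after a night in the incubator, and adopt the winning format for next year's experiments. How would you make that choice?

Most of you would start with a big dose of each, subtract the 6-FP wells, and pick the largest difference. Here's the trouble. MR1/6-FP tetramer is quiet when you stick it to a plate, but give a high concentration to dendritic cells and you can get IFN-γ. Subtract that signal and you may undersell the tetramer. Ignore it and you may credit 5-OP-RU with spots it didn't cause. Either way, you could choose the wrong format.

Now, the evidence is slim: it's one clone, with no measure of how large the effect is. We can't say whether monomer does it too. So you find out with your own dendritic cells and your own T cells.

For each format, dilute the agonist and its 6-FP partner in parallel, covering every dose you intend to compare. Take the tetramer down below a picomolar, and keep some wells with cells alone. If a control lifts off that baseline, try moving both partners down. I can't promise that works, which is why you look. Then choose your format by comparing agonist curves only where the matched controls are flat.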